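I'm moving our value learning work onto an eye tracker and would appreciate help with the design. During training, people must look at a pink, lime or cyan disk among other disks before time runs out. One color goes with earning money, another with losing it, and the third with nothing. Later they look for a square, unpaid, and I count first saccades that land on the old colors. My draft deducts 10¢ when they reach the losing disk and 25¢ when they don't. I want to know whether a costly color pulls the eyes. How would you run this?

Change the deductions before anything else. For each color, subtract the expected payoff for missing from the expected payoff for succeeding. Your losing disk gives −10 − (−25) = +15¢. You are effectively paying people to look at it, so later glances could be ordinary reward learning.

1. Make reaching that disk the costly event. A correct fixation should lose 10¢ on 80% of trials and win 10¢ on 20%, averaging −6¢. Swap those probabilities for the earning disk, and leave the third unpaid. Wrong fixations and timeouts must be worth zero whatever the color.

2. Provide $10 to start, plan around 600 trials, counterbalance the colors, and say only that money can be won or lost. You may fear that everyone will stop looking at the costly disk, but with keypresses people mostly carry on responding. That is less certain for gaze, so pilot your deadline and plot hits and timeouts by color and block. The 800 ms used for keypresses will probably need shortening.

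3. Tally successful fixations for each color and always display the one that is behind, choosing randomly among ties. Otherwise, weak capture could simply mean that people selected the loss color less often.

4. In the square search, include trials with each trained color and trials with none. Measure first saccades against the trained neutral color, which controls for having been a target. Verify that gain attracts gaze, contrast gain with loss, and use a Bayes factor for loss versus neutral. Size the sample for a small effect.

5. End by asking why their balance changed, and classify anyone who mentions color as aware. Test whether awareness interacts with distractor type. People who locate the disk covertly in order to withhold a saccade should still tend to be captured by it, particularly if aware. If you see neither loss capture nor an interaction, that strategy becomes less plausible, though it remains possible.

A null difference alone will not demonstrate suppression, and your answer will apply only to small cash losses.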